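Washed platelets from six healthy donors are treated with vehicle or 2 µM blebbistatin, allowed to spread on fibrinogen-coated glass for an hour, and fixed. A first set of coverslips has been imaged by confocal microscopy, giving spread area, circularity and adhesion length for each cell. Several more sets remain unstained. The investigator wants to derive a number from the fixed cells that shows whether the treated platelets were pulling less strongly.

A platelet needs little myosin activity to build a normal-looking cytoskeleton, so it can lose about half its force with almost no change in shape or adhesion length. What loosens is the packing inside its structures. We therefore need measures of signal per unit size, at super-resolution.

Start with actin. Phalloidin signal across a bundle reflects how much F-actin it contains, so dividing by width gives an index of packing. Acquire STED images with roughly 20 nm pixels, draw perpendicular profiles, and calculate background-subtracted integrated intensity divided by full width at half maximum. Looser bundles give lower values.

Similarly, a myosin cluster's brightness reflects the labelled myosin gathered there. Co-stain myosin IIA for STED, segment with one threshold and take each cell's median cluster intensity, which should fall.

Vinculin, imaged by STORM with Alexa Fluor 647 on separate coverslips, yields points. Cluster those inside adhesions with DBSCAN, starting at a 17 nm radius and 15 points minimum. A cluster with N localisations and area A has density N/A, so loosening raises A and lowers N/A. Report all three, plus clusters per adhesion area. Check the parameters against localisation precision and control background, fix them, and confirm that nearby values agree.

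Every one of these signals also depends on labelling and acquisition. Each donor's conditions must therefore be stained and imaged together, with identical settings and blinking correction. Select regions blind in 20 to 50 cells per condition, average within cells and compare paired donor summaries. Adhesion length, alignment and spread area become controls that should barely move. Irregular outlines, lost alignment and extra actin nodules suggest stronger inhibition.

This reasoning gives only an indirect indicator of force, and N is not a molecule count. The supporting evidence is limited, so pilot 3 µM blebbistatin to estimate effect sizes and donor variability, and confirm weaker traction on micropost arrays.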